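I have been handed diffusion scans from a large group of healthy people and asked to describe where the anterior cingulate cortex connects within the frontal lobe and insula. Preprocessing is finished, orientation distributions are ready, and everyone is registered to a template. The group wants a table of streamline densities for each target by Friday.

A rushed table could list the insula and ventrolateral prefrontal cortex as barely connected, simply because my streamlines got swept along the big anterior–posterior bundles they needed to cross. Probabilistic tracking won't protect me from that.

I'll begin with an ordinary run. If lateral routes are scarce and the orientations along the way mostly point front to back, I'll mask the deep frontal white matter beside the cingulate, staying clear of the cortical boundary. With voxels and orientations aligned, I'll sample a few hundred common directions and find each amplitude's standard deviation across people. Then comes the decisive part: in each person's native mask, I divide every amplitude by the deviation for that voxel and direction. That promotes small lobes that recur reliably. I'll retrack without touching the settings.

I want gains concentrated in those two targets, along routes known from macaque tracing. A rise everywhere would suggest I had only flattened the distributions. Support for this is limited, and it is untested with multi-tissue deconvolution, so both tables go in Friday's report.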